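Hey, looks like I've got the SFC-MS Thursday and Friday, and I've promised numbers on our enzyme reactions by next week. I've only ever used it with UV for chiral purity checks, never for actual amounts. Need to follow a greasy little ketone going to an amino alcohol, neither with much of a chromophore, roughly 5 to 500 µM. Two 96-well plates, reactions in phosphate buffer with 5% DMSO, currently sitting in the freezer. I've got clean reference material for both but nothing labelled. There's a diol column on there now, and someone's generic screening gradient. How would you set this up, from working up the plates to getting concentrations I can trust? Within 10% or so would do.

I'd dilute with organic solvent, keep the diol column, and use positive electrospray with matrix-matched calibration. Within 10% is realistic without labels. Develop on Thursday and run on Friday, allowing about 20 hours for 240 five-minute cycles, so ask for that night too.

1. Choose an internal standard, ideally a similar amino alcohol of different mass that elutes near your product. Propranolol or metoprolol would be a reasonable substitute.

2. Thaw the plates sealed. Add an equal volume of acetonitrile to the whole well if it fits, since the ketone may have stuck or separated. Mix, then dilute 40 µL with 360 µL acetonitrile containing about 1 µM internal standard. Chill and spin for 15 minutes to remove protein and much of the phosphate. Transfer to polypropylene and seal. Don't evaporate, as you could lose the ketone.

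3. Prepare eight standards spanning 2.5 to 600 µM in the same buffer, DMSO and cofactors with inactivated enzyme, and work them up identically.

4. For a 3 mm column, try 1.5 mL/min, 40 °C, 130 bar and 1 µL injections. Run 2 to 40% methanol containing 20 mM ammonium formate and 2% water over three minutes, then hold and re-equilibrate. Use 0.3 mL/min methanol with 0.1% formic acid as make-up, and SIM or MRM tuned on your references.

5. Test the ketone first, because it may ionise poorly or barely retain. Check its raw area over six injections, since the spray can pulse in mostly CO2, even with make-up flow and steady retention. If it scatters, try a higher starting methanol percentage, but only if the ketone still clears the solvent front. Check that both compounds separate from DMSO (m/z 79), and dilute further if the amine saturates. Spike a few real wells, aiming for 90 to 110% recovery.

6. Bracket each plate with calibrations, weighted 1/x², with a blank after the top standard and an independently prepared QC every 12 samples. Rotate low, middle and high QCs, and rerun blocks that miss by over 10%.

The amine internal standard may not track the ketone, so calibrate that externally if Thursday's QCs favour it. If the ketone won't behave, report product formation, and use GC on an ethyl acetate extract for the remaining substrate.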